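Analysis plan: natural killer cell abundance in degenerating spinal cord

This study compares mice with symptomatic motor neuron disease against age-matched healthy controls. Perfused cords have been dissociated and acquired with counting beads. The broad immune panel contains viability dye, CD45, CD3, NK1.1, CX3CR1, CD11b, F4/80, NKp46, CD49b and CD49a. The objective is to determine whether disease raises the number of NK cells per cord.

**Rationale.** The CD45+CD3−NK1.1+ total will be descriptive only. In symptomatic SOD1-G93A cord it can include microglia and CD45-high myeloid cells, with microglial Klrb1c upregulation pointing to true expression. A higher total therefore demonstrates neither NK nor innate lymphoid expansion.

**Primary endpoint.** Live cells will first be divided into microglia (CD45-intermediate CX3CR1+), macrophages (CD45-high CX3CR1+) and candidate lymphocytes (CD45-high CX3CR1−). F4/80+ candidates will be reassigned as myeloid, but CD11b alone will not exclude a cell. The endpoint is the nonmyeloid CD3−NK1.1+NKp46+CD49b+ count. CD49a+ type 1 innate lymphoid cells and CD3+NK1.1+ cells will be tabulated separately.

**Attribution.** Each compartment will have its own NK1.1 threshold, and its positive count will equal its total multiplied by its positive fraction. Its contribution will be its disease-minus-control difference divided by the summed differences.

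**Verification.** Findings vary between laboratories and rest on limited data, so we will backgate the conventional population onto CD45 versus CX3CR1 and assay Klrb1c in sorted myeloid cells. Any NK increase will require confirmation by NKp46 histology, with spleen as the positive control.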